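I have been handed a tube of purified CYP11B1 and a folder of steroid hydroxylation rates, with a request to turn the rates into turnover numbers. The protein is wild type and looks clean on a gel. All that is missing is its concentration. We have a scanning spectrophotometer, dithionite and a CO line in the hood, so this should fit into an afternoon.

My first instinct is a CO difference spectrum, but that counts only ferrous heme. Dithionite leaves part of CYP11B1 ferric, even when it is saturated with substrate. I could get a tidy plateau, with nothing at 420 nm, and still miss enzyme. If I missed half, every kcat would double. The usual loss isn't established, so I can't simply correct for it.

What I need is complete reduction. I'll dilute to about 1 µM and add 5 mM Cymal-5 in place of substrate, since this detergent permits full conversion. Then I'll add fresh dithionite, scan, bubble CO gently and keep scanning until the 448 nm band is maximal.

Those must be absolute spectra against an enzyme-free blank, because subtraction would hide a leftover ferric peak at 392 nm. If none remains, I'll subtract the pre-CO scan and calculate stock µM as (ΔA450 − ΔA490) × dilution / 0.091 for a 1 cm cell.

I also want a figure that needs no reduction. A second aliquot gets 400 µM 11-deoxycorticosterone and, once fully high spin, gives A393 × dilution / 0.096. That can include inactive heme, but I'll use it if conversion stalls. Cymal-5 stays out of any further rate assays, as it may bind like substrate.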